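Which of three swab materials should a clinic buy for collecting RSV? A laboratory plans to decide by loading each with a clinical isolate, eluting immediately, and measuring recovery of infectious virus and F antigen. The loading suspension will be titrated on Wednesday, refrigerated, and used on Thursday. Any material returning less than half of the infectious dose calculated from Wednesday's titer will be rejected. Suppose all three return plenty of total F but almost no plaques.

Plaques arise from virions able to fuse with cells, whereas total F signal comes from infectious and noninfectious particles alike.

**1. Would these readings justify rejecting the swabs?**

No, because the virus may have lost infectivity before touching them. A cold-sensitive clinical isolate loses essentially all infectivity and over half its prefusion F signal after a day in suspension at 4 °C, with total F unchanged. Using Wednesday's titer charges any storage loss to the swabs.

**2. How can storage loss be recognized?**

Isolates vary, so titrate unswabbed aliquots held for a day at 4 °C and 20 °C alongside untreated virus. With a sensitive isolate, expect the refrigerated titer to fall while 20 °C largely preserves it. Prefusion signal cannot substitute for titration, since noninfectious virus can retain a substantial amount.

**3. What should determine the purchase?**

Repeat the test with freshly thawed virus, using 20 °C for any unavoidable day's hold of a sensitive isolate. Divide the infectious units eluted by those loaded, titrated at loading time, and buy the passing material with the highest recovery.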